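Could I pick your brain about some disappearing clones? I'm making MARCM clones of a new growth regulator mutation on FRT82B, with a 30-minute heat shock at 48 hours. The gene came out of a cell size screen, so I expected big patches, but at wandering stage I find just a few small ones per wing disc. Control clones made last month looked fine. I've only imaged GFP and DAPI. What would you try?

My bet is that the mutant cells grow poorly and are being eliminated by cell competition. A cell size hit needn't give big clones, since losing a growth promoter gives small cells and even enlarged cells can divide slowly. I'd first repeat the cross alongside a plain FRT82B control in the same water bath, dissect at 24, 48 and 72 hours after heat shock, and stain for Dcp-1.

1. If clones start at normal numbers and then vanish, they're being eliminated. Look for Dcp-1 at their edges and GFP debris basally, taking full z-stacks. Adding UAS-p35 on another chromosome should rescue them, though undead cells can make their neighbours overgrow.
2. If clones persist but stay small with little death, they're growing or dividing slowly. Count nuclei per clone and outline cells with phalloidin to separate cell number from size. Gal80 perdurance makes labelling weak for the first day or two, so interpret the earliest sample cautiously.
3. If the control is also sparse, it's induction or the stocks. Give an hour at 37°C with the food fully below the waterline, and check that you're scoring larvae carrying hs-FLP. If only the mutant is sparse from the outset, confirm its FRT by PCR.
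4. A second lethal on 3R could produce the same poor growth. Test an independent allele or rescue with a wild-type transgene before attributing it to your gene.

The most informative extra cross is to hs-FLP; FRT82B ubi-GFP, which gives you twin spots. Large, bright twins beside tiny or missing GFP-negative clones prove that recombination worked and the mutant cells lost out.

If you just need tissue to study, heat shock at 72 hours and dissect 48 hours later, or use an FRT82B Minute chromosome to handicap the neighbours, allowing for the developmental delay. Good recovery in the Minute background would also show that the cells are viable but uncompetitive.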